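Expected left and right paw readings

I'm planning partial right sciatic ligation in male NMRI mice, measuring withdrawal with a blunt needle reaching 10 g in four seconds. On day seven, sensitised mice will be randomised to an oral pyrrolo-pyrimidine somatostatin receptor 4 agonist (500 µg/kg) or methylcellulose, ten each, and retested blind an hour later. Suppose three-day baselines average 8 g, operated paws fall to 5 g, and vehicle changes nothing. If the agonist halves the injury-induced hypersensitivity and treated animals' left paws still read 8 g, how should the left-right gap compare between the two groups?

Let's follow a mouse through day seven. Its right paw has an established hypersensitivity, which will not fade over an hour. We test it, pick it up and dose it, and that handling may briefly raise its thresholds through stress. Over the next hour it settles while the drug is absorbed. Provided it has time to get used to the test chamber again, we measure a calm animal that is still neuropathic. Vehicle mice go through the same sequence, and their unchanged readings tell us that handling and repeat testing are contributing little.

Now the needle presses, with force rising at 2.5 g per second. A vehicle mouse withdraws its right paw at 5 g, after two seconds, and its left at 8 g, after 3.2 seconds. Halving the 3 g deficit brings the treated right paw to 6.5 g, or 2.6 seconds.

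Could a drowsy or sluggish mouse give us that reading without any relief? On a ramp, a slow response does register as extra force, and we would need a delay of 0.6 seconds. But a general delay that long should also take the left paw to about 9.5 g. That is below the 10 g limit, so we have room to see it. The left paw stays at 8 g, which makes sedation or motor slowing an unlikely explanation for an effect of this size.

So we expect 8 g on the left and 5 g on the right with vehicle, a gap of 3 g, against 8 g and 6.5 g with the agonist, a gap of 1.5 g. The treated group's gap should be half the vehicle group's, with the operated paw's deficit falling from 37.5% to about 19% of baseline.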